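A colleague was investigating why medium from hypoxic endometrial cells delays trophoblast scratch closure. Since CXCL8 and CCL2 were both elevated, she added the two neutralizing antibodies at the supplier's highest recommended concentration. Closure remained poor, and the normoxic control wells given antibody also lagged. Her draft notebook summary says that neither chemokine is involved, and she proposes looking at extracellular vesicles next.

The lagging controls make that conclusion premature. Baseline CXCL8 and CCL2 may support migration, so heavy blockade could have replaced an inhibitory excess with a shortage.

She should repeat the scratches with the aim of restoring normal levels. A reasonable series is 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusted for potency and chemokine load, with the antibodies used individually and combined. Both media need the whole series and isotype wells matched for total IgG. A serum well will confirm that the cells can move.

From percentage closure, she should calculate rescue as (hypoxic with antibody − hypoxic with isotype)/(normoxic with isotype − hypoxic with isotype). The dose to keep is the smallest that approaches 1 without delaying normoxic wells, confirmed with adjacent doses on fresh batches. If controls lag and none works, lower and intermediate doses come before vesicles.

This explanation is not firmly established. The isotype wells will help expose nonspecific effects, and graded recombinant chemokines in normoxic medium will test whether an excess really slows closure.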